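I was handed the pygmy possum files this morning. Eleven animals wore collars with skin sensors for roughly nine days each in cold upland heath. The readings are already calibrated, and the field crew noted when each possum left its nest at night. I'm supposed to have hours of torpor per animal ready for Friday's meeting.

Most people would start from the temperature just before nest departure, or the mode. But these possums may stay cold for days, and their collars might read low even as they leave. Either reference could then hide torpor.

I'll pool each animal's readings and put its cutoff 3°C below the 80th percentile. Then I must see on each plot whether that percentile is really warm, which takes upwards of a fifth of readings being warm. Where it isn't, my hours are lower bounds. This is an unvalidated bat rule, so I'll vary both numbers too.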